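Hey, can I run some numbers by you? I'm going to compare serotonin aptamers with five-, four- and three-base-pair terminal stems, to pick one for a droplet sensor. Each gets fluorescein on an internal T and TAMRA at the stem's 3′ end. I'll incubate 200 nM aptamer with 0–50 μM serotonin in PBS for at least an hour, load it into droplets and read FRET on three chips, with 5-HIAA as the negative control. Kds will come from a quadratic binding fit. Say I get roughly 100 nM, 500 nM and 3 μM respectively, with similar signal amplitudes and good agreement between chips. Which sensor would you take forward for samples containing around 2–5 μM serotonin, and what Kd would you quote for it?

I'd take the three-base-pair sensor forward and quote a Kd of about 3 μM for the dual-labelled construct in PBS, with your measurement temperature and the uncertainty across chips.

You want the Kd inside the concentration range you're measuring. Going from 2 to 5 μM serotonin, that sensor moves from roughly 39% to 62% occupied. The four-base-pair version moves from about 79% to 91%, and the five-base-pair version from about 95% to 98%. With similar amplitudes, the shortest stem gives you about twice the signal change of the middle one and seven or eight times that of the longest. Your titration also supports that Kd well, since 50 μM reaches about 94% saturation and the 200 nM aptamer barely depletes the ligand.

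The dyes could be contributing to those affinities, especially TAMRA sitting at the end of such a short stem. That would matter if you were quoting a Kd for unlabelled DNA or attributing the whole trend to base pairing. But you're choosing among labelled sensors, and the molecule you titrate is the one you'll use, so any dye effect is already included in the number you need. You don't need unlabelled versions to make this choice.

In use, expect 2–5 μM to span nearly a quarter of the full FRET response, on the steep part of your calibration curve.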